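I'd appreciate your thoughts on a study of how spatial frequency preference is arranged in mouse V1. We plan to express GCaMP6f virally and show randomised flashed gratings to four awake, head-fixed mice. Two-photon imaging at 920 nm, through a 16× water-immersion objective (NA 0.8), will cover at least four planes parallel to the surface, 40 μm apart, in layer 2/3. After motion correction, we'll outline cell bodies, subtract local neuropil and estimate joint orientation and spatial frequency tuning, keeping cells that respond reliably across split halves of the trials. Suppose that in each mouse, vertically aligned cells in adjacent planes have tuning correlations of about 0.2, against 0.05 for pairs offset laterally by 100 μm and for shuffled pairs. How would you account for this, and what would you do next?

The first thing I would weigh is whether you are recording the same cell twice. Raising the mean correlation from 0.05 to 0.2 would require roughly a fifth of vertical pairs to be duplicates, or widespread mixing of around a tenth of each cell's signal. At NA 0.8, axial resolution should be roughly 4–8 μm, and somata are about 10–15 μm across. With planes 40 μm apart, a soma in one contributes very little to the next, and ordinary brain motion of a few microns will not close that gap. Blur is an unlikely explanation.

Shared neuropil, or an apical dendrite passing through the outline above, could also add similarity. However, you subtract local neuropil, a thin dendrite occupies little of a somatic outline, and a broad residual background should also lift the lateral pairs, which sit at the shuffled level. Some contribution is possible, but I doubt it supplies the whole excess.

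The main limit concerns geometry. Your vertical pairs are about 40 μm apart and your lateral pairs at least 100 μm, so a small, round cluster of similar cells would give the same result as a narrow column.

I would read this as real, modest local clustering of joint tuning that extends across at least 40 μm of depth. Next, map similarity against lateral and vertical separation, comparing directions at matched distances and using the planes 80 and 120 μm apart. Persistence through depth with rapid lateral decay would support columns. Analyse preferred spatial frequency separately, since orientation alone could drive the joint correlation. Finally, confirm in the existing data that the effect survives varying the neuropil coefficient and removing any pairs with nearly identical transients.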